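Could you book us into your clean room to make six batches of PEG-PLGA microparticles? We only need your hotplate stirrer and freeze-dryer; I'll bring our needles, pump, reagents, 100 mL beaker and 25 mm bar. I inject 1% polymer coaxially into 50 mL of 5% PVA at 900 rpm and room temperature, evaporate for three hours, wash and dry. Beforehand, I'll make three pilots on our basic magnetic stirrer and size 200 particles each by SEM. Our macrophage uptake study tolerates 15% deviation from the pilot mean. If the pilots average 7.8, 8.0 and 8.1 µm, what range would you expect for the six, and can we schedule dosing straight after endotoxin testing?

The pilots would average about 8.0 µm, making your acceptance window roughly 6.8 to 9.2 µm. With a standard deviation of 0.15 µm from only three batches, a 95% prediction interval for one further batch is about 7.2 to 8.7 µm. That fits comfortably, but it describes batches made on your stirrer.

A drop leaving the needle in our room meets the same PVA, beaker and bar, so chemistry and vessel geometry give little cause for concern. It is then stretched and broken by flow that depends on how fast the bar really turns. A basic stirrer's 900 rpm may be only a nominal setting, particularly in viscous 5% PVA, and a different magnet may hold the bar more or less steadily. Under turbulent breakup, diameter varies roughly as speed to the power of minus 1.2, so running about 11% slower could use up your whole tolerance. All six batches could agree closely and still miss the pilot mean.

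The droplet then spends three hours losing solvent. Clean-room airflow or slight warmth from the plate could change how long it stays soft enough to split or merge, although with the heater off I would rank this below stirring. After washing and drying, any size shift passes unnoticed through endotoxin testing and reaches macrophages whose uptake depends on diameter. A shift is only a risk, but the pilots cannot measure it, so I cannot give a dependable range for the six.

Let's book the room, with two precautions. Bring the stirrer used for the pilots, wiped down for entry, which makes about 7 to 9 µm a reasonable expectation. Then size a dried sample of each batch by the same SEM method while endotoxin testing runs, keeping the dosing date provisional. Dose with batches that pass endotoxin and average 6.8 to 9.2 µm, and remake any outside that window, stirring faster if they were too large and slower if too small.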